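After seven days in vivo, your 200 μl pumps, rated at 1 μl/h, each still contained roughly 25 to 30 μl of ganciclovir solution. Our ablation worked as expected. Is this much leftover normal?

Yes, that is normal. At 1 μl/h, seven days uses 168 μl, leaving about 32 μl of a nominal 200 μl fill. Your 25 to 30 μl is very close, and the difference is easily explained by priming time, lot variation and the little you cannot aspirate. These pumps are designed to hold more than they deliver over their rated life, so they should not come out empty.

With consistent residuals and the expected ablation, there is nothing to change. For your records, subtract the residual from the actual fill volume and divide by the total running time, including priming, then compare that with the rate on the lot sheet. Keep measuring by aspiration, since pumps absorb water and their final weight will not tell you how much they delivered.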